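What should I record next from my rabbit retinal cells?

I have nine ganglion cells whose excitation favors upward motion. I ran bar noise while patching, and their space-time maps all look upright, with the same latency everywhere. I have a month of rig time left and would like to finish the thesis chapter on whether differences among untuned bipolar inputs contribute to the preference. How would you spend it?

Best answer: Map each input separately by imaging glutamate in small dendritic regions during bar noise at several orientations. Regress width, orientation, surround and kinetics against position along the preferred axis, accounting for cell and animal. Your upright maps pool overlapping inputs, so they can conceal spatial differences that yield almost as much selectivity as timing differences do, even when every input has the same kinetics. That possibility rests on simulations, so check whether your fitted inputs, added together, predict motion responses you left out of the fit.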